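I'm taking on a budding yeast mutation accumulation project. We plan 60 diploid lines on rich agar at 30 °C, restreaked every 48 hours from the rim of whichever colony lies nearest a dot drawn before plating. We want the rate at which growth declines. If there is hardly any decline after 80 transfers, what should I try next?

The obvious worry is an unconscious preference for big colonies, but the dot makes that choice for us.

Within the colony, though, we collect from just one location. Whenever being collected depends on the trait under study, part of the evidence goes missing. Brain sections from mice with malaria can miss early clotting this way, probably because flushing the vessels spares only well-anchored clots.

Our rim may likewise hold mainly cells that kept up, making mutations seem too harmless. In E. coli, the picking site is itself selective: edge lines grow faster, while center lines are slower and tolerate stress better. For yeast that is only a suspicion.

So I'd start fresh lines, lifting each designated colony whole at 48 hours, vortexing it in 1 mL of phosphate-buffered saline until free of clumps, and streaking the mixture. I'd run rim-picked lines alongside and compare decline per generation. If the rim hides damage, the mixed lines should decline more.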